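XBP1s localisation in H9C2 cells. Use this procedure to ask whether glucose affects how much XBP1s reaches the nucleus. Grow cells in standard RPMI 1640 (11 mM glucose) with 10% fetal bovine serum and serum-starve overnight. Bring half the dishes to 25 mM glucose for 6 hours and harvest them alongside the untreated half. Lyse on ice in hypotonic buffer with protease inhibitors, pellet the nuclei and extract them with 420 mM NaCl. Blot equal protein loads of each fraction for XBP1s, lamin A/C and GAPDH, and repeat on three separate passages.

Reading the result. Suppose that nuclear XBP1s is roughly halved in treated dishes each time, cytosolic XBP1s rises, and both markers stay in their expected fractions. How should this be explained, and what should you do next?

Let's start with the two fractions. If glucose simply reduced XBP1 splicing or the amount of protein, we would not expect the cytosolic signal to rise as the nuclear signal falls. Opposite changes point to redistribution, and the lamin A/C and GAPDH results argue against gross mixing of the fractions.

Now we ask what else differs between the dishes. Going from 11 to 25 mM glucose adds 14 mOsm to a medium of roughly 280 to 290, or about 5%. Could that halve nuclear XBP1s? Strong osmotic responses usually involve additions nearer 100 mOsm or more, and cells adjust their volume to a small step well within six hours. We would need unusual sensitivity for osmolarity to explain this much change, so glucose itself is the likelier cause. Serum starvation and harvest time are shared by both groups.

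We should also ask whether extraction losses cancel. Soluble transcription factors can leak from nuclei in hypotonic buffer while lamins stay behind. Equal fractional leakage would leave our comparison intact, so glucose would have to make XBP1s substantially easier to wash out. Nothing here suggests that, although it is one reason a fractionation cannot distinguish reduced import from weaker retention. Since equal protein loads represent different numbers of cells in the two fractions, we should not expect the cytosolic gain to match the nuclear loss numerically.

Our reading is that six hours of high glucose shifts XBP1s towards the cytosol, roughly halving the nuclear pool. Next we would confirm the shift by immunofluorescence in fixed cells and blot whole-cell lysates for total XBP1s, including an arm with 11 mM glucose plus 14 mM mannitol, which we expect to resemble untreated cells. We can then test whether import, export or retention has changed.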